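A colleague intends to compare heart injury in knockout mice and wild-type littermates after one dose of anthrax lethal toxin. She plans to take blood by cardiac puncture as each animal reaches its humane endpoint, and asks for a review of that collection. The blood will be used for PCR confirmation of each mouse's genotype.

Rejecting this bleed as too late would be a mistake. Timing matters for cardiac injury markers, which in some toxin-treated mice rise early and can be normal by the onset of illness. Labs report different courses, so those assays warrant a timing check at about 24 and 48 h.

Her blood, however, is for genotyping. Inherited genotype stays the same throughout illness, and cardiac proteins released by the needle do not alter it. She should collect at the endpoint and run the PCR as planned.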